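Dear student,

Anyone glancing at caliper readings from a mouse's cheek might think that a sizeable tumor was growing where there is almost none. The jaws close on muscle as well as tumor, and all of it enters the calculated volume. Measuring again just includes the muscle again.

Something similar happens when calcium is added to a mild seaweed extract and the solid is weighed as alginate. Other material comes down too, so the apparent yield can far exceed what sugar analysis supports. In each case the method takes in more than the label on the number admits. Now consider your proposal.

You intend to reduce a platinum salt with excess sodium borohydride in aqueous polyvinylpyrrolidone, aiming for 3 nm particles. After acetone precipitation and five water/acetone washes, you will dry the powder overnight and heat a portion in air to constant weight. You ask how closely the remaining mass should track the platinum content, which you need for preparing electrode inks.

Your balance is as undiscriminating as those calipers, and will count any heatproof companion of the metal. The counterpart of the muscle would be sodium borate, left by the borohydride, and acetone can gather it much as calcium gathers unwanted seaweed material. This happens with silver particles. I can only suspect it with platinum, but I expect your residue to read high, leaving your inks short of metal. Unlike muscle, fortunately, this companion can be washed away, provided that you leave out the acetone that keeps precipitating it.

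Since borate withstands heating, regard the constant weight as a ceiling on platinum. Digest a weighed sample completely in hot aqua regia and measure platinum by plasma emission. If that is below the residue, look for boron and sodium, dialyse against water, and assay again. For each ink, divide the platinum mass you want by the measured fraction.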